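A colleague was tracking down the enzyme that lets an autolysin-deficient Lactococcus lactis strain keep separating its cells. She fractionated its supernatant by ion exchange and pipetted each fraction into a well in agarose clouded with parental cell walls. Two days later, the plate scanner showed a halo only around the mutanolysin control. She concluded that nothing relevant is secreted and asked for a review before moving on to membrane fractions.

The conclusion is premature. A halo, like a zymogram band, requires wall material to disappear. A densely cross-linked wall can probably take a few cuts and stay opaque, and a powerful control says little about a feeble enzyme.

The main repair is to weaken the substrate within her own strain background. She should obtain a poorly cross-linked derivative, perhaps a penicillin-binding protein mutant, and confirm a raised ratio of muropeptide monomers to oligomers. An unrelated strain is a gamble because its walls may not suit the enzyme.

She should harvest the derivative near OD600 0.3, wash it and autoclave it. Half should be stripped with trichloroacetic acid and rewashed, since removing wall polymers helps some hydrolases and disables others. She can then run her fractions on separate zymograms containing about 0.2% w/v of each preparation, renature for 72 hours and stain with methylene blue.

Support for this approach comes from a single enterococcal enzyme, so identically prepared parental cells belong alongside as a check. Even if everything stays blank, she can report only that no activity was detected.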